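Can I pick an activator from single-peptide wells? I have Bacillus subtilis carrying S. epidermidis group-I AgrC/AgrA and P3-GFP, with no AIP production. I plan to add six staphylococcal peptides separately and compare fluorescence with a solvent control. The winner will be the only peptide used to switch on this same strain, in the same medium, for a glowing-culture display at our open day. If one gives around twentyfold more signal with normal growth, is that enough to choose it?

Yes, choose the peptide that reproducibly gives the brightest healthy culture. Single-peptide wells cause trouble when people use them to infer what happens in Staphylococcus, because some peptides that inhibit there activate the B. subtilis receiver. Such claims need competition against cognate AIP and a native reporter. Your display uses the very strain and conditions you are testing, with no competing peptide, so the screen measures exactly what you need. Compare replicate wells with your solvent control and use the winner.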